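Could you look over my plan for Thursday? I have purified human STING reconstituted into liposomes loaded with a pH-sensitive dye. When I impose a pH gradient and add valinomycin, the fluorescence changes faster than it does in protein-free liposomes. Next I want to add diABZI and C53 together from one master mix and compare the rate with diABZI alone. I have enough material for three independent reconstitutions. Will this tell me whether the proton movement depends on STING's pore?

Yes, that design is suitable, and you can keep the single master mix.

Adding C53 with an agonist is a concern in cells, where it can trap STING before the Golgi. A response may then vanish because STING never reached the right membrane. Reports of that effect are mixed, so check it by imaging if you later move into cells. Your protein is already in the liposome membrane where you measure its activity, and there is no transport step to interrupt.

Run the assay as usual.

1. Split each reconstitution into vehicle, diABZI, C53 and diABZI plus C53 samples. Match the lipid concentration and final solvent content.
2. Give protein-free liposomes the same four treatments. These reveal background leak and any effect of the compounds on the dye or bilayer.
3. Incubate all samples for the same time at the same temperature, and record a baseline.
4. Start flux with your established gradient and valinomycin addition. Keep the potassium conditions identical, since potassium movement balances the charge carried by protons.
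5. Finish each trace with a protonophore to confirm that the dye responds and to define the full signal range.
6. Normalize each trace to that range, fit the initial slope, and subtract the slope of the matching protein-free sample.
7. Calculate fractional inhibition as 1 − (corrected rate with diABZI and C53 ÷ corrected rate with diABZI alone). Treat the three reconstitutions as your replicates, and add a C53 concentration series if material allows.

If C53 brings the rate toward background without disturbing the protein-free controls, you can report that it inhibits STING-mediated proton flux, as expected for a compound that binds the pore. You have no need to stagger the additions.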